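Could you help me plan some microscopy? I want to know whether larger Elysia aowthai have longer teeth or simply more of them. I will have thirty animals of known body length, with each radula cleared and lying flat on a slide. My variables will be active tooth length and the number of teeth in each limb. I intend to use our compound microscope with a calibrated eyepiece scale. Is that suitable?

Yes, it is. This species does call for more elaborate work when the question concerns the cutting edge. Its radula can contain smooth and finely denticulate teeth together, for reasons nobody has established, and light optics may not reveal the denticles. Anyone scoring that feature needs to search both limbs by scanning electron microscopy before declaring it absent, report any mixture, and avoid dividing species by it alone.

Your variables, however, are a length and two counts. Whole teeth are visible under a compound microscope, and neither counting them nor measuring them from end to end requires you to resolve denticles.

Find the active tooth and check that its base and tip are in focus together. Measure it between the same landmarks in every animal. Count the ascending and descending teeth, treating the active tooth consistently, and note any ribbon that is incomplete. Then plot tooth length and each count against body length. Go ahead with the slides and the microscope you have.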